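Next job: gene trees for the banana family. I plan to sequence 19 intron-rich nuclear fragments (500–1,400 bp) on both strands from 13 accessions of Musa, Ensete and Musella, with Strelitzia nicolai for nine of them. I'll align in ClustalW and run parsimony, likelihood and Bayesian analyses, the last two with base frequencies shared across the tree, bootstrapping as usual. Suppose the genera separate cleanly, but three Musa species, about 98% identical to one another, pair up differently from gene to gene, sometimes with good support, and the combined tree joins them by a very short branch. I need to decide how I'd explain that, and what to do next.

Let me count the available signal. At 98% identity, a 1,000 bp fragment has about 20 differences between two species, mostly on terminal branches. A short internal branch might contribute only zero to three, so weakly supported conflicts can be noise, while a few clean shared changes can give good support.

Could my shared base frequencies be grouping species by composition? These sequences can differ in GC content by at most two percentage points, and probably by a few tenths. Compositional attraction needs many parallel changes at the same sites. With roughly 1% change per lineage, I expect about 0.01 × 0.01 × 1,000, or 0.1, coincident hits per fragment, and fewer to the same base. Even several times that would not explain recurring, well-supported conflicts, so I dismiss it.

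Next I compare the time between speciations with the time alleles take to coalesce, roughly twice the effective population size in generations. If the interval is shorter, ancestral variants persist through both splits and genes acquire different histories. That fits the very short branch. Hybridization is also credible in Musa and could contribute.

I would explain this as rapid successive speciation with incomplete lineage sorting, leaving introgression open. Next I would phase heterozygous sequences, check that the conflicting loci are orthologous, and estimate a coalescent species tree. Sorting predicts similar frequencies for the two minority topologies, whereas gene flow often skews them. Nineteen loci give little power, so I would add individuals and hundreds of loci for an ABBA–BABA test, reporting the trio as unresolved meanwhile.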